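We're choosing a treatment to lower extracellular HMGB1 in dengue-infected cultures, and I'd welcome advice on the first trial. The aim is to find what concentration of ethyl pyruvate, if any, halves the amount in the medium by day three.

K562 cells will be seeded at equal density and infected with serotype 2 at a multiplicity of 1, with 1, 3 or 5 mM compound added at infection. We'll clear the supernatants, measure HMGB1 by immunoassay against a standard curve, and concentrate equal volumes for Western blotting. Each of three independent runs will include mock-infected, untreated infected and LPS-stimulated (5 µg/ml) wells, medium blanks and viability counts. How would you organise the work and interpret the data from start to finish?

Suppose the trial names a halving concentration that later disappoints, despite good blanks, standards and viability. One unseen step is infection itself, since ethyl pyruvate might reduce virus replication. That is plausible, but it would still lower HMGB1 in the medium, which is the stated aim. It would undermine only a claim that release is specifically blocked.

A second possibility is that treated wells simply contain fewer cells. Millimolar ethyl pyruvate can slow proliferation, and losing one doubling could roughly halve output while percentage viability stays high. The planned counts will expose this provided that absolute live and dead cell numbers are recorded.

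Finally, the compound could interfere with the immunoassay. It would have to hide about half the signal after three days of hydrolysis and metabolism, followed by sample dilution. That is unlikely, and the denaturing blot provides a second check.

The design can therefore answer the question. Prepare the compound fresh, check the medium's pH, and use equal volumes and one serum lot, with a seeding density that avoids overgrowth by day three. At harvest, count the cells, pellet them gently, clear the supernatant again and freeze aliquots, keeping one for titration if mechanism later matters. Assay within the standard range, subtract the medium blank, and confirm that infection raises HMGB1 above mock. K562 may respond weakly to LPS, so a flat LPS result alone does not invalidate a run. Express each dose as a percentage of that run's untreated infected value, reporting the reduction in the excess over mock separately, and use the blot to confirm the trend at about 25–30 kDa. Choose the lowest dose that consistently reaches 50% or less with acceptable cell numbers and viability, reporting the threshold as a bracket between tested doses. If none does, report that halving was not achieved up to 5 mM.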